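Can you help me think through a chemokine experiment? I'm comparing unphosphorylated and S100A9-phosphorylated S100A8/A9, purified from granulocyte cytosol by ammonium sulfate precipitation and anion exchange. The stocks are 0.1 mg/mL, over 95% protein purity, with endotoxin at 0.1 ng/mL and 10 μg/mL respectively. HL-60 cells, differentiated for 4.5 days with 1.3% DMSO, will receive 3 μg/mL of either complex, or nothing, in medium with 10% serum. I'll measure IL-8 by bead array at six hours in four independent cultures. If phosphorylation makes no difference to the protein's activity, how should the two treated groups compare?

I'll follow what travels with the protein into the wells. Protein purity says nothing about endotoxin, and going from 0.1 mg/mL to 3 μg/mL dilutes each stock only 33-fold. That leaves 3 pg/mL endotoxin with the unphosphorylated complex and 300 ng/mL with the phosphorylated one.

Could it be lost or ignored? Some will bind plastic or serum lipoproteins, but I would need roughly 99.9% removed to feel comfortable, and serum also supplies LPS-binding protein and soluble CD14, which deliver it to TLR4. DMSO-differentiated HL-60 cells are less sensitive than monocytes, but 300 ng/mL is a full stimulating dose, whereas 3 pg/mL should do little.

Next I follow the IL-8. Six hours allows synthesis and secretion. Some stays in the cells or binds receptors, but hardly enough to erase the difference, and the beads cannot tell what induced the rest.

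So even if phosphorylation does nothing, I expect clearly more IL-8 in the phosphorylated group, mimicking a phosphorylation effect. I would first check that 10 μg/mL isn't a unit error. If it is real, I would remake or clean that preparation until both have similarly low endotoxin, and include 300 ng/mL LPS alone and with unphosphorylated complex. A TLR4 blocker wouldn't settle it, since S100A8/A9 also uses that receptor.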